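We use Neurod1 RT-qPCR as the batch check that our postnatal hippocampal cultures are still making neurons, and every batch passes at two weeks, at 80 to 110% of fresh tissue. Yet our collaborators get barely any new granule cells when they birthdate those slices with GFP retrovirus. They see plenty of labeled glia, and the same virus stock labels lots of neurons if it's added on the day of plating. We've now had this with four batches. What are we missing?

Your batch check is probably passing slices that have largely stopped making neurons. In cultured postnatal hippocampal slices, bulk Neurod1 can stay near fresh levels for two weeks, even though granule cell production falls sharply within the first week. Maturing granule cells may fail to switch it off in culture, but the reason is uncertain. Glia keep dividing meanwhile, which fits your collaborators' results.

The main alternative is access. Slices develop a glial covering, so virus applied on top at two weeks may never reach dentate progenitors. Success at plating validates the stock but doesn't exclude this. Less likely, neurons are born but die before scoring.

To distinguish these, give sister slices 10 µM EdU for 24 hours at plating or on day 14, since EdU penetrates the tissue. Fix some three days later and the rest after two weeks, then stain for Prox1 and Dcx. Few labeled neurons at either time after the late pulse means production has fallen. Plenty at both points to viral access, so inject into the dentate. Labeled neurons that appear and then disappear indicate poor survival.

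If production or survival is low, compare your medium with a serum-free one, such as Neurobasal-A with B27, and omit any antimitotics, though the decline can occur without serum too. The dependable fallback is to label in the first day or two. Either way, replace the Neurod1 check with EdU/Prox1 counts, pulsed at the age your collaborators infect. For a quick screen, run Dcx and Hes5 on your existing cDNA against freshly cut tissue. Both tend to follow the decline in untreated slices but understate it, so confirm any apparent rescue with counts.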